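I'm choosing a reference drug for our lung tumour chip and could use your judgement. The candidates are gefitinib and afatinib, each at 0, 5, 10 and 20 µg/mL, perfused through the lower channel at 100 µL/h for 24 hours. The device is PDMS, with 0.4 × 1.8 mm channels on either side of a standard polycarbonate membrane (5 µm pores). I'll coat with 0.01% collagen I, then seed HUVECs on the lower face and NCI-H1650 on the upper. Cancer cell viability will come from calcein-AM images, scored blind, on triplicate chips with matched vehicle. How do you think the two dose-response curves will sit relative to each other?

Converting the doses to molar units gives about 11, 22 and 45 µM gefitinib and 10, 21 and 41 µM afatinib, so the comparison is nearly equimolar. NCI-H1650 carries an EGFR exon 19 deletion but lacks PTEN, which sustains survival signalling and makes it relatively resistant to gefitinib. Afatinib inhibits the ErbB family irreversibly and is generally cytotoxic at lower concentrations, although off-target effects will contribute for both drugs at these doses.

One possible obstacle is delivery across the membrane. Its 5 µm pores are thousands of times wider than either molecule. Assuming roughly 10% porosity and a thickness of 10 to 20 µm, it resists diffusion about as much as 100 to 200 µm of medium. The upper channel should therefore equilibrate within minutes to tens of minutes, whereas a delay of many hours would be needed to hide a response. A thin collagen coating and a HUVEC monolayer should add little delay for these cell-permeant drugs.

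Absorption into PDMS also deserves consideration, since both compounds are lipophilic. However, a channel roughly 2 cm long holds about 14 µL and is refreshed about every nine minutes, with 2.4 mL supplied over the day. Some loss is plausible, but reversing the ranking would require severalfold greater depletion of afatinib, which is unlikely for two broadly similar compounds under continuous replenishment.

Both curves should thus fall with dose, with afatinib lying below and to the left of gefitinib on a viability plot. Gefitinib will probably give a shallow decline with substantial survival at 24 hours, while afatinib should cause marked loss by 10 to 20 µg/mL. Afatinib is the better reference for a clear killing response on this chip, with that response understood as cytotoxicity at concentrations well above clinical exposure.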